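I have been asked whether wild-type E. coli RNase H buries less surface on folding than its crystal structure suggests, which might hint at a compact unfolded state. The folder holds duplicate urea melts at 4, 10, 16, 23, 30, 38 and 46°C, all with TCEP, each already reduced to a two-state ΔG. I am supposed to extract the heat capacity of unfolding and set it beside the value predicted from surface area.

A small ΔCp would be read as residual structure, so I must first rule out getting one artificially. This protein's apparent ΔG levels off below 15°C, even with reductant, where it ought to fall. Fitting all seven temperatures would flatten the curve and could manufacture the very compactness we are looking for.

I will fit 16 to 46°C with ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)], in kelvin, where Ts is the temperature of peak stability and ΔHs is the enthalpy there. Then I will extrapolate to 4 and 10°C. If those measurements lie above the prediction by more than replicate and prediction uncertainty, they stay out, and my report will say so.

As I raise the cutoff through 4, 10, 16 and 23°C, ΔCp should climb and then settle. Only the settled value goes into the surface comparison. Bootstrapping replicates within temperatures will give its uncertainty, though that cannot expose bias.

I should not cite the plateau itself as evidence of compactness, because its mechanism is unknown.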